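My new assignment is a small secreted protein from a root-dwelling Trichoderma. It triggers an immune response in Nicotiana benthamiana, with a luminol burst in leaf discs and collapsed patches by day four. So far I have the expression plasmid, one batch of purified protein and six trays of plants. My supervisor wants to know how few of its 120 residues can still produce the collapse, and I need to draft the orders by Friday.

The usual route is to buy overlapping peptides and see which kill, but that can reject the correct sequence. A free peptide may elicit reactive oxygen species (ROS) and leave the patch healthy, while those very residues kill when attached to a carrier. Friday's order therefore needs cloning primers too.

I'll still buy overlapping 30-mers for the luminol assay. They go on at 1 µM, with a second try at 10 µM for silent ones. Trimming the shared active stretch and comparing half-maximal concentrations (EC50) should give me a core.

For collapse, I'll put His-tagged maltose-binding protein (MBP) in front of that core, a core extended by four native residues each way, and a ladder of truncations. These will come from E. coli, over nickel resin and into leaves with MBP still attached.

Diluting the whole protein across about 1 nM to 1.5 µM will give its EC50. I want all fusions equimolar and well above that, probably at 1 µM. Each leaf gets full-length fusion and identically purified MBP, and I'll read days two to five in three separate runs.

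I'll also place the free core next to its fusion, because the precedent is only one elicitor family. Reliable killing by the peptide would let me map with peptides. Otherwise, I can't assume that capping its ends or adding much more would help.

Before crossing off a truncation at this dose, I need repeated MBP-like patches, a longer fusion that kills, and a mass showing that the insert survived.

Last comes an alanine scan, with fusions for collapse and peptides for ROS. If mostly the same positions matter, I'll favour one epitope and check that those substitutions silence both responses in the complete protein. My supervisor will get each minimum labelled by readout, format and dose, with a reminder that fusion activity may depend on the carrier.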